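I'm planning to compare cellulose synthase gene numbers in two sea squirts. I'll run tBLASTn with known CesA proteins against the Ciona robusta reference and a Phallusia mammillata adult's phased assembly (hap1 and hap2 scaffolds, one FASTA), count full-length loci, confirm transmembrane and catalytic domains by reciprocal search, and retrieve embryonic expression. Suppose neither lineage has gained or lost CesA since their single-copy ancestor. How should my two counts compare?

With no gains or losses, I expect one CesA gene per haploid genome in each species. But I need to check whether the two files represent the same thing. The Ciona reference is a haploid representation, so it should show that gene once. The Phallusia file contains both haplotypes of a diploid adult, so it should show each allele separately.

I could worry about an assembly error duplicating or splitting the gene. That would have to strike this particular locus, and fragments would fail the full-length criterion, so I think it unlikely. The doubling from combining haplotypes needs no error at all.

Would my checks expose it? Both alleles should have intact transmembrane and catalytic domains and return CesA in reciprocal searches, and embryonic reads could map to both. Sea squirt heterozygosity could even make them look like recent paralogues.

I therefore expect raw counts of one in Ciona and two in Phallusia, although the true copy number is one in each. I would search hap1 and hap2 separately, confirm that each has one locus with the same flanking genes, and report one gene per haploid genome. For expression, I would map to one haplotype or combine the two alleles.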